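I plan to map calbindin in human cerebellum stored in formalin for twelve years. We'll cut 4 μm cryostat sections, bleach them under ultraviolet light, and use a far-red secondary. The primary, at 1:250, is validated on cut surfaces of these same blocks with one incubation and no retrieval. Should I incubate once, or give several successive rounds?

Most people would worry that twelve years of formalin has ruined the epitope, but validation on your own blocks answers that.

A subtler concern is that you are asking a large molecule to move into dense material. Whenever a probe has far to travel, it can stall or run out on the way, leaving buried targets looking absent. This is probably why some antibodies label only the faces of 50–100 μm sections of archived brain, even after 72 hours, and need one or two more rounds of fresh primary.

For that to happen, though, there must be an interior well away from any surface. Your sections are 4 μm thick, much thinner than a Purkinje cell body, so the blade has already opened the cells. Practically all your tissue is cut surface, where you know that one incubation works. Incubate once at 1:250, wash, and apply the secondary as usual.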